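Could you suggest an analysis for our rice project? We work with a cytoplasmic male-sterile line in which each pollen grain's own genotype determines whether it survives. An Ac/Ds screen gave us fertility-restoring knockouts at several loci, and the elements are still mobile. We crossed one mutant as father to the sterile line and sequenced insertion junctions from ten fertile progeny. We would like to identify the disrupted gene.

What stands out is that several different knockouts rescue your pollen while the transposons are still moving. Your cross selects any newly rescued grain, so some fertile progeny may owe nothing to the original mutation. This happens in CMS-S maize. I do not know its frequency in your rice, which you should estimate while genotyping.

1. Assume a provisional exception rate of 5%. Demanding an insertion in all ten plants would lose the causal one with probability 1 − 0.95^10, or about 40%.

2. Subtract the sterile parent's insertions and accept those in eight or more progeny. This is the tightest cutoff giving over 95% binomial retention. Keep near misses even if something matches perfectly.

3. Genotype a larger family, verifying noncarriers by PCR.

4. Map the restorer in each noncarrier. If it lies elsewhere, that plant is no evidence against your candidate. If it proves to be the original restorer, the candidate is in doubt.

5. Resolve linked insertions with recombinants, and confirm the gene with an independent knockout that also restores pollen.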